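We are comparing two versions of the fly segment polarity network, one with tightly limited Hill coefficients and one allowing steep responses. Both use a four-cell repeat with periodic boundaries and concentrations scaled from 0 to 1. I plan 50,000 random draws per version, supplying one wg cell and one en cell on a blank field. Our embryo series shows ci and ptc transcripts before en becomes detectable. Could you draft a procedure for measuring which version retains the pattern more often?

The most important change is to replace the blank field with a ci and ptc background solved for each draw. Your embryos already express these genes. Without them, WG gets a head start on the repressor CN and can trap cells in an incorrect en state. You could lose around five of every six successes, and the two versions need not suffer equally.

1. Treat ci, CI, CN, ptc and PTC as present at time zero.
2. For the current draw, write their five equations for a lone cell with EN = HH = 0. Solve for all five derivatives being zero with a root finder, checking uniqueness from several guesses. Simply integrating is unreliable because the subnetwork can cycle.
3. Copy the answer into the three cells outside the en stripe, including the wg cell. In the en cell, keep all five at zero, since EN represses ci.
4. Set wg = WG = 1 in the wg cell and en = EN = 1 immediately posterior to it. Everything remaining, hh included, starts at zero.
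5. If convenient, replace the WG pools with the steady solution of their linear transport and decay equations, holding wg at 1 in its stripe. This adds little.
6. Test capacity to hold the pattern using steady levels and half-maximal constants. Intracellular WG must exceed K for wg autoactivation in the wg cell, and stay below it in the neighbor, counting imported WG. Extracellular WG at the en cell must exceed K for en activation. CN in cells without EN must exceed K for en repression.
7. Run every draw from both the blank and solved backgrounds, and give both fractions for each version. Many failures among draws passing step 6 point toward the starting state, though even the better start will not rescue them all.

The expected loss is based on a single model, so rely on your paired runs for its size. In the write-up, acknowledge that equilibrium approximates the embryo and places the system nearer its target.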